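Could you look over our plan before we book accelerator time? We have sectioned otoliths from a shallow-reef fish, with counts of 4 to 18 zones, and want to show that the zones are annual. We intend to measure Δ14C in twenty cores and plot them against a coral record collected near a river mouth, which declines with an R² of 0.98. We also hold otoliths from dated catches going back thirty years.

Cores record a fish's nursery water, whereas a coral records one spot. Even a tightly fitting colony beside a river can read above local fish, making undercounted ages look correct. Budget for measuring that difference.

Mill the outer 0.2 mm from 25 to 30 archived adult otoliths covering several sites and all three decades. Regress their Δ14C on formation midpoint, then compare slope and level with the coral. Matching the coral gives an age error near −(coral − edges)/|slope|, so a higher coral means underageing. Test your cores against the edge regression.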